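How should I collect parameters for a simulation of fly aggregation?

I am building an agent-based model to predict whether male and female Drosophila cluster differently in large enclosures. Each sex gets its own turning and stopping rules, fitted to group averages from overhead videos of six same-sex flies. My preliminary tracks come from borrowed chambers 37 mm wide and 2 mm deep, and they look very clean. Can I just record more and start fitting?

Record afresh with 3 mm of headroom. A 2 mm lid distorts walking, by about half as much again in females as in males, and your model would carry that into large enclosures as an inborn difference. Don't settle for 2.5 mm, which is untested. Any extra identity swaps should barely move your per-video means, as you can confirm by correcting a few clips. Fit edge and centre separately, because arena-wide means mask some changes. Since 3 mm may still confine flies somewhat, check your parameters at a greater height before extrapolating.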